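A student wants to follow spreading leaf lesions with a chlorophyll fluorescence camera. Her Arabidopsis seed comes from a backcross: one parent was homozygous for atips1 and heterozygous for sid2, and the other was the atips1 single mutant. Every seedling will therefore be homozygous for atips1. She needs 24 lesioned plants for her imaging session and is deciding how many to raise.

**1. No offspring can be homozygous for sid2, so will they all form lesions?**

No, only about half should. Dominance depends on the trait and background, and the usually recessive sid2 suppresses atips1 lesions with a single copy. Half of these offspring inherit that copy. Selfing the heterozygous parent would give three clean plants per lesioned one for the same reason.

**2. How many plants does she need?**

In this backcross, the lesioned fraction is p = (a + b)/2, where a and b are the lesion frequencies of noncarriers and heterozygotes. Here p should be 0.5. For about 97.5% confidence, she needs Np − 2√(Np(1−p)) ≥ 24, which gives 64 plants, plus extra seed for failed germination.

**3. What should she confirm before booking the camera?**

She should induce genotyped heterozygotes beside atips1 controls of equal age, under identical light and day length. Clean heterozygotes beside lesioned controls support her calculation. This matters because the dominance is known from just one allele combination and might fail under stronger induction.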